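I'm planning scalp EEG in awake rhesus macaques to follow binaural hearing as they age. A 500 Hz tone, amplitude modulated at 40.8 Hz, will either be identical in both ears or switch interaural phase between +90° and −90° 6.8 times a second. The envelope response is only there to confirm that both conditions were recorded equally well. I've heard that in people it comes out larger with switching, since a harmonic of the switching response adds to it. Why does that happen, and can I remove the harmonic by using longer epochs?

In people, the measured 40.8 Hz auditory steady-state response (ASSR) is indeed larger on average with switching, although the envelopes are identical. The reason is less settled than you have heard. The switching response does have harmonics, and with regular switches at envelope minima the sixth falls exactly on the modulation rate: 6 × 6.8 = 40.8 Hz. It may add to the ASSR, and a much weaker twelfth harmonic would then account for the lack of a detectable difference at 81.6 Hz. But the same pattern would appear if interaural phase altered the 40 Hz response itself. Longer epochs won't help, as no frequency resolution separates two components at the same frequency.

The human result applies to your carrier and phase shift, at the right mastoid of mainly older listeners. Macaques need not show the same size or even the same sign of effect, so I would proceed as follows.

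1. Move the modulation to 81.6 Hz and keep switching at 6.8 Hz, on every twelfth envelope minimum. This is the change that matters most. In humans it also enlarges the switching response, with no detectable gain in signal-to-noise ratio.
2. Run a pilot with switching and diotic trials interleaved, and confirm that the ASSR stands well above noise in each.
3. Compare conditions in the ASSR bin and at the neighboring harmonics, 74.8 and 88.4 Hz. If you also pilot 40.8 Hz, inspect 34.0 and 47.6 Hz.
4. Compare noise in nearby nonharmonic bins and the proportion of rejected epochs. If both match, an ASSR difference in either direction does not justify dropping a session.
5. If only 40.8 Hz gives a usable response, start by judging quality from noise and rejections, and measure envelope encoding from the diotic trials.

Build the pilot at 81.6 Hz, and adopt that rate if the monkeys' responses are clear and agree across conditions.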